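Injecting the signal LIF is meant to rescue embryo implantation in mice short of uterine glands. In mutants that also respond weakly to progesterone, it can fail on the normal day but work a day later, once the uterus is ready.

Marrow cultures are usually harvested for dendritic immune cells after a week. That suits one kind of progenitor, but another peaks only after two weeks, probably because it passes through several intermediate stages, and so seems barren.

In both, a fast case sets the date, and lateness is read as inability.

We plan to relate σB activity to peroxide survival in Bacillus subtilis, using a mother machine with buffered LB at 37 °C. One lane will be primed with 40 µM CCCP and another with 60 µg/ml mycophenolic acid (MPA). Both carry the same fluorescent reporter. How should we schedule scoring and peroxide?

Two routes lead to one response here, and a shared deadline would miss whichever runs later.

| Part | Mice | Marrow | Bacteria |
|---|---|---|---|
| Sets the date | Normal uterus | Early progenitor | CCCP |
| Runs late | Mutant uterus | Late progenitor | MPA |
| False verdict | Beyond rescue | Unproductive | Cannot prime |

Scoring within an hour would therefore dismiss MPA. Its signal takes about 190 minutes to rise halfway, against 20 for CCCP, probably because it depletes guanine nucleotides instead of blocking ATP production directly. Waiting longer in both lanes also fails, because CCCP's response passes while MPA's persists.

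Pilot each alone, imaging every 10 minutes and following MPA for at least 10 hours. Challenge the CCCP lane at its brief peak. Challenge the MPA lane once induction stays above 90%, provisionally 6–8 hours after arrival, and score the last four to six frames beforehand, minus baseline.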